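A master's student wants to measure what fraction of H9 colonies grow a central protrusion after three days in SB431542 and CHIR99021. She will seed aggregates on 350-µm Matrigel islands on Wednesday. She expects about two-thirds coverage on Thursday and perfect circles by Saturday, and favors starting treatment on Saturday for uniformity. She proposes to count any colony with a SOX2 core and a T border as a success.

**1. What would a Saturday start produce?**

It would give mostly domes, because islands that are already full at induction rarely protrude.

**2. Would her proposed count reveal this?**

It would not. Dense colonies usually keep the SOX2 core and T border, so she would count domes as successes. She needs confocal side views, where a protrusion rises locally from a flat base and a dome arches across the entire colony.

**3. What should she do?**

Two-thirds coverage is workable and leaves matrix exposed. She should induce on Thursday afternoon and score shape on Sunday, independently of staining.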